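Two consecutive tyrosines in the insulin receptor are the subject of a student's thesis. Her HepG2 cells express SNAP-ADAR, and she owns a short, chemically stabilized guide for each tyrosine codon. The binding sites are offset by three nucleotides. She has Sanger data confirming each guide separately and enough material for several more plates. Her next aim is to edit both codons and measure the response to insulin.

Question 1. How should she deliver the guides first?

She should combine them in the same transfection mix, each at the dose that worked separately. She needs no new guide and no interval between deliveries.

Question 2. Both guides cannot occupy the same bases at once, so why not stagger them?

They do not have to be there at once. A guide seems to bind, allow editing and depart, while the inosine stays. Stabilizing modifications prolong a guide's life in the cell without necessarily holding it on the transcript. Staggering adds handling and delay to prevent blocking that may never occur.

Question 3. What would justify changing the plan?

The approach has had little direct testing, so she should run each guide with a distant, enzyme-recruiting partner at the same total dose. After capturing residual guides with complementary DNA, she reverse-transcribes, amplifies, sequences and compares G/(A+G) at each site. Lower editing only with the overlapping partner justifies staggering or redesign. Lower editing with either partner suggests limited enzyme or delivery, which calls for adjusting the dose.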